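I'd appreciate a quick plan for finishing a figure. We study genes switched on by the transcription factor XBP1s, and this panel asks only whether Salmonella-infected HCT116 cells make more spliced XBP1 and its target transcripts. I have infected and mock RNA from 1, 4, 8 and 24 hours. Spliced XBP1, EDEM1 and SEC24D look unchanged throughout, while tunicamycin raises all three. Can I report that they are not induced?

Yes. Flat splicing misleads when it is used to declare IRE1 inactive, because infection can reduce the splicing ligase RTCB while IRE1's kinase still signals. Your panel asks only about XBP1 output, which you measured directly, so phosphorylation blots are unnecessary.

Normalise each transcript to stable reference genes, divide by its time-matched mock, and plot biological replicates beside the tunicamycin control. Write that infection did not detectably induce spliced XBP1 or these targets. Splicing responses vary among labs, so confirm that yours holds across independent infections.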